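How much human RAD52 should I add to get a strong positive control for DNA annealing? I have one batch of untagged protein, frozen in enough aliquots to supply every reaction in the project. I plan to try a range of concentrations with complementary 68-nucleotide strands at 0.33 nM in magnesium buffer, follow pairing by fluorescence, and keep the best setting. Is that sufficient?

Yes, an ordinary titration will answer your question.

Extra work is needed when someone compares RAD52 variants to assign a function to deleted residues. Preparations can contain different shares of open and closed rings, and the closed ones can be less active. Labs do not all find the same thing, so for that purpose you would check each protein by cation exchange and electron microscopy and compare matching forms. All your reactions will draw on one batch, however. Whatever rings it contains, you will be calibrating the very material you will use, so there is no need to separate them.

1. Thaw an aliquot on ice and make a twofold dilution series. Use the handling and timing you intend to keep throughout the project.
2. Cover roughly 1 to 250 nM RAD52, expressed as subunits. With ten or eleven subunits to a ring, this starts below one nominal ring per strand. The low end matters because excess RAD52 inhibits annealing.
3. Include a reaction without protein to measure spontaneous pairing, and a pre-annealed duplex to define the signal for complete pairing.
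4. Keep the strands at 0.33 nM, and hold the buffer, temperature and mixing order constant. Start each reaction by adding the complementary strand.
5. Measure the initial slope of each trace, subtract the protein-free slope, and plot the result against concentration. Expect the rate to rise and then fall, and extend the series if the best point lies at either end.
6. Repeat with finer spacing around the maximum, using a fresh aliquot to confirm that the setting is reproducible.

Write the result down with the batch number, since it describes this stock under these conditions. Choose a concentration near the middle of the best-performing range, where small pipetting errors matter least, and use it for all your positive controls.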